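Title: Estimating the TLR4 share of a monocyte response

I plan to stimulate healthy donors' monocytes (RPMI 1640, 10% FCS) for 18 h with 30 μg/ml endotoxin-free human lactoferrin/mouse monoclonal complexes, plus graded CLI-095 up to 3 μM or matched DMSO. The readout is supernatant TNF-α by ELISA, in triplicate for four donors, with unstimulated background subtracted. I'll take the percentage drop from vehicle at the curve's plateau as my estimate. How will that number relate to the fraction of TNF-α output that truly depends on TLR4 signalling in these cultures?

CLI-095 binds covalently to TLR4's intracellular domain and blocks both adaptor pathways, regardless of the activating ligand. Being electrophilic, it could also be consumed by serum thiols or harm the cells. Losses to serum or plastic would mainly shift the curve rightward, and 3 μM is well above its usual nanomolar potency. Substantial off-target suppression is unlikely at these doses and would tend to produce a continuing decline instead of a plateau.

DMSO can itself dampen cytokine release, but at roughly 0.1% or less the effect is small and is shared by the vehicle wells. Serum and adherence may prime the monocytes, but they do so throughout the plate and form part of the cultures being described.

The mouse antibody also engages Fc receptors, whose signals may synergise with TLR4. Output needing both signals still depends on TLR4, so its loss is correctly counted.

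The plateau percentage should therefore approximate the true TLR4-dependent fraction well, provided the inhibitor is added about an hour before stimulation. Near-complete suppression of an LPS control, with preserved viability and TLR2 responsiveness, would confirm this. The figure includes cooperative and downstream effects, so it need not equal what TLR4 would produce alone.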